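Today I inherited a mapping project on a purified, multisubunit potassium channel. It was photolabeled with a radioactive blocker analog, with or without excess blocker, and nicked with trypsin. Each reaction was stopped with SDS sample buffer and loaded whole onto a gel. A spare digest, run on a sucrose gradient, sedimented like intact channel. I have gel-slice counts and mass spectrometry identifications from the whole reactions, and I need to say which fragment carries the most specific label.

Could a labeled piece have gone missing before counting? That can happen when a nicked complex sheds a domain in detergent and only its gradient peak is analyzed. But my counts come from complete reactions put straight onto the gel, so loose and tightly held fragments entered the same lane. The spare gradient selected none of this material. I can proceed normally: subtract each band's counts with blocker from its counts without, at matched loading, and rank the identified fragments. I will report the highest as the most labeled, without inferring affinity.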